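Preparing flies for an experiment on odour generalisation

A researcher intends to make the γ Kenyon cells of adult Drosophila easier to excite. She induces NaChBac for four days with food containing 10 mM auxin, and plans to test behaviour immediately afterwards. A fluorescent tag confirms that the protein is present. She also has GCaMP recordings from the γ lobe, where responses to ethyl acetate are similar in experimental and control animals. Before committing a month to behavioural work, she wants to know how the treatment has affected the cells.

The customary check is to image the axons, because they lie closest to the output. However, after several days of NaChBac expression, axonal and dendritic calcium can look normal in Kenyon cells that have almost stopped firing. The likely explanation, still unproven, is that slow depolarisations admit calcium and local compensation amplifies it. A two-day induction is no remedy, since spiking is already suppressed by then.

The decisive measurement is spike output for a known input, taken when behaviour would be tested.

1. After four days of induction, make somatic whole-cell recordings in vivo from about ten cells per group. Controls receive identical auxin treatment but lack the channel.
2. In current clamp, hold near −60 mV. Deliver one-second steps from −40 to +100 pA in 10 pA increments, altering the range if controls do not fire reliably.
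3. Count fast, narrow spikes, inspecting the traces because somatic spikes are small. Score plateaus lasting over 100 ms separately.
4. Compare rate against current, peak rate and input resistance. Similar resistance argues against leak as the cause of lost spikes.
5. Verify the channel in voltage clamp by stepping from −100 mV to voltages up to +30 mV. Apply a 50 ms moving median, subtract the current in the final 100 ms, and measure the inward peak in the first 100 ms. Expect a few hundred picoamperes with NaChBac and almost none without. Analyse with and without recordings below 0.8 GΩ, which can conceal this current.
6. For corroboration, or where patching is unavailable, image odour responses in cell bodies. Average ΔF/F over all somata without a response threshold.

Extra spikes at a given current establish increased excitability. Fewer spikes mean suppression, however large the plateaus or lobe signals, and the researcher should then select and validate another manipulation. This pattern is known for one channel in one cell class, and NaChBac does excite certain other neurons.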